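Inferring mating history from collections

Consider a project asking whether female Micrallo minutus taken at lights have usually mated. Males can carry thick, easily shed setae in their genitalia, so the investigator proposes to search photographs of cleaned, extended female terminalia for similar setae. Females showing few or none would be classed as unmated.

Such photographs are made at the end of a preparation and show only what has stayed in place. Female M. minutus have paired pouches beside the papillae anales, and a packed pouch gives up most of its loose setae when the last segment is extended. The movement itself most likely expels them. A well-filled female could thus be scored as nearly empty.

In the first few females with lodged setae, take matching photographs with the tip retracted, after handling in fluid, and after extension, counting the setae released at each stage. Where loss occurs, start by trying photography ahead of the responsible step, and collect each side's contents in a labeled vial.

Transfer during mating is the likeliest source of the setae, though the female might grow them herself. Using separate dishes and tools for each sex, compare their length, thickness and shape with male and female setae, and examine the pouch wall for sockets.

Score contents from images preceding the loss. Treat male-matching setae as evidence of probable mating, and leave females with empty pouches unclassified.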